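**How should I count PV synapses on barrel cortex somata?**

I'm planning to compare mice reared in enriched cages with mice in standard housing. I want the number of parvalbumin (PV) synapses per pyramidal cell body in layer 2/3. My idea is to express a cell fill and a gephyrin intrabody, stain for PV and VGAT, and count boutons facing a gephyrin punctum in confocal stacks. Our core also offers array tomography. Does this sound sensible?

**Best answer:** Pairing boutons with gephyrin is the standard approach, but here it throws away real synapses. Roughly a fifth to a third of inhibitory synapses on these somata, PV synapses among them, have no detectable gephyrin. With an intrabody and a confocal, about 60% of touching PV boutons can lack signal. Don't simply count every contact, though, since some may synapse on neighbouring cells.

Results differ between labs, so test your own material first:

1. Take about three mice from each housing condition.
2. With gephyrin hidden, choose about 100 PV/VGAT contacts per mouse that have GABA-A receptor α1 facing the soma.
3. Reveal gephyrin and score it in every plane, using your planned method.
4. Use nearby dendrites as a staining control, and shift the channels to estimate chance overlap.
5. If nearly all contacts are positive in both groups, well above chance, keep gephyrin for your PV counts. Otherwise, examine the negatives at high resolution, and drop the requirement if they are synapses.

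This tells you whether you are undercounting, but it won't tell you why.

For a count that is independent of gephyrin, use your core's array tomography on serial 70 nm sections. Require GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent α1 on at least one. Score PV and gephyrin separately. That rule comes from working practice, without a head-to-head comparison, and it misses synapses with no detectable α1. Electron microscopy is the more laborious option, requiring synaptic ultrastructure plus GABA label on at least two consecutive sections.

If you find undercounting and have to stay on the confocal, try a cell fill with PV, VGAT and α1, which you would still need to validate at higher resolution. Since you have access to array tomography, I would book it and leave gephyrin out of the definition unless your pilot shows that it misses few.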